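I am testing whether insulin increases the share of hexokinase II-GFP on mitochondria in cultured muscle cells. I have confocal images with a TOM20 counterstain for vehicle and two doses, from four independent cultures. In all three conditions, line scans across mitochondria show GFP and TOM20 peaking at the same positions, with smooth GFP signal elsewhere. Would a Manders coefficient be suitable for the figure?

Yes, use the Manders coefficient. It fails to capture recruitment when a protein collects next to an organelle, as vesicle-borne proteins can, leaving the new signal outside the mask. Your scans show coincident peaks under every condition, so the mask covers the pool you care about.

Subtract background measured in a cell-free area and threshold TOM20 by one rule throughout. For each cell, divide the summed GFP intensity inside that mask by total cellular GFP. Average the cells within each culture, then compare doses using the four cultures as your replicates.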